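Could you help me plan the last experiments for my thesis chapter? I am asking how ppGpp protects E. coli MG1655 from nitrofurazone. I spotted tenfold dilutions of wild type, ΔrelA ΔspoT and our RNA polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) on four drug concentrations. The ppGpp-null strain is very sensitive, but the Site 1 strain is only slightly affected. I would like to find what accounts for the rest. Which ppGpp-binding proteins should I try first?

Stay with Site 1 for now, because it may account for most of that gap. Your allele dates from low-resolution structures and chiefly removes contacts to the phosphates. The hydrogen bonds that recognize guanine remain, and the strain can make a dominant route look minor. It may still bind ppGpp, although that explanation needs a direct test.

First, inspect the ppGpp-bound elongation complex structure. List the base, sugar and phosphate contacts, and mark those your strain retains.

Second, make β′ K615A I619A D622A Q623A with full-length ω. I619 packs against guanine, D622 and Q623 read its pairing edge, and K615 holds the backbone. Expect this strain to approach ppGpp-null sensitivity, which would reverse your interpretation.

Third, verify loss of binding before interpreting any plates. Assemble elongation complexes with wild-type polymerase and each mutant, titrate them against 0.1 µM radiolabeled ppGpp, and spot onto nitrocellulose. With C as complex concentration, fit fraction bound = Bmax × C/(Kd + C). Expect a wild-type Kd near 17 µM and pocket-mutant binding too weak to fit. Treat affinities as approximate, because complexes can precipitate above 12.5 µM.

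Fourth, rerun your nitrofurazone series, adding the pocket mutant alone and in ΔrelA ΔspoT. At doses with measurable survival, the combination should be no more sensitive than the null. The altered polymerase runs slightly faster and pauses less, so you need to exclude harm unrelated to ppGpp. Spots will rank strains, but fold differences require colony counts.

Finally, check specificity. In single-round transcription, ppGpp should fail to enhance pausing by the new enzyme. The cells should still grow without amino acids and repress rRNA when starved. A Site 2 control, β′ N680A K681A, should handle starvation poorly but survive damage normally. To connect survival with repair, follow ultraviolet lesion removal during the first 40 minutes, as mutants largely catch up by one hour.

Pursue other proteins if a reproducible gap remains after that.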